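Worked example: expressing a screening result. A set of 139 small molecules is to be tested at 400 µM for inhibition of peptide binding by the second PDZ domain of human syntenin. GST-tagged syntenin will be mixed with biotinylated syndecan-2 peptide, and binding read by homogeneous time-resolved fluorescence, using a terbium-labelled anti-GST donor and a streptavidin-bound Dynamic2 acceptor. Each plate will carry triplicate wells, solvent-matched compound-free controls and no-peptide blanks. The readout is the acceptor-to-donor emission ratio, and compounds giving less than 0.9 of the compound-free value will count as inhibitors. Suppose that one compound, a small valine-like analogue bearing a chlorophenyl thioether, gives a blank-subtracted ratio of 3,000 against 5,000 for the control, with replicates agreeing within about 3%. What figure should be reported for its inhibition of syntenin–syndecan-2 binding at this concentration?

I start with the arithmetic: 3,000 divided by 5,000 is 0.60, so the compound removes 40% of the specific signal. The blank is already subtracted and the solvent is matched, so neither needs a further correction. What I need to consider is whether something other than peptide displacement could remove that much.

At 400 µM, optical interference is worth a thought. The compound could absorb the excitation light, quench a label or fluoresce. However, a simple chlorophenyl thioether absorbs mainly below about 300 nm, with little absorption at the usual excitation near 340 nm and essentially none at the visible emission wavelengths. The delayed reading rejects prompt fluorescence, and the ratio largely cancels attenuation shared by both channels. Terbium in these reagents is held in a cryptate, which an amino acid-like carboxylate is very unlikely to strip. I see no likely route to a 40% optical loss.

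Next I consider the tags. Disrupting either attachment would look like inhibition, but this molecule has no biotin-like ring system with which to challenge streptavidin. Even if it bound weakly in the GST active site, that would not ordinarily dislodge an anti-GST antibody. Aggregation or precipitation could sequester protein, but a small, polar valine analogue is not a strong candidate, and the thioether is not a reactive electrophile. Meanwhile, a valine-like group suits the PDZ pocket that recognises a hydrophobic C-terminal residue, making real competition chemically reasonable. A biotinylated GST counterscreen would be ordinary hit follow-up.

I would report 40% inhibition of syntenin–syndecan-2 binding at 400 µM in this assay, equivalent to 60% of control binding remaining. The compound comfortably meets the 0.9 cutoff and counts as an inhibitor, although this single concentration does not give an IC50 or affinity.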